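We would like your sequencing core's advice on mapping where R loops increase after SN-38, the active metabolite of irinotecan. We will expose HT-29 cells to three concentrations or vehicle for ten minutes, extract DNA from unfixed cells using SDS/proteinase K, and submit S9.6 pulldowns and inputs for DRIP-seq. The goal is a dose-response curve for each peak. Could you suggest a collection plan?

Sequencing sees only the hybrids that withstand DNA extraction. SN-38 traps topoisomerase I, and immediate SDS lysis makes its nicks permanent, probably letting adjacent hybrids unravel. Higher doses could lose more, flattening your curves in a way normalization cannot repair.

After each pulse, remove the drug, rinse with PBS, and allow 15 minutes in fresh medium at 37°C for resealing before lysis. Treat vehicle identically.

This timing comes from camptothecin at selected loci, so before making libraries, compare it with immediate lysis by qPCR at your highest dose.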